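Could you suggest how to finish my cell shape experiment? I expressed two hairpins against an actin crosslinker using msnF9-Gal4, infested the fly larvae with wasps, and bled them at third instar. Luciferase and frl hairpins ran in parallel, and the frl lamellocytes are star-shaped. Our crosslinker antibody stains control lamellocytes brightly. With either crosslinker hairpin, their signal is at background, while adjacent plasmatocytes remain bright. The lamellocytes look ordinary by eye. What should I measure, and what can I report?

You can finish with the slides you have. With a driver that starts during differentiation, my concern would be that lamellocytes look ordinary because they still contain the protein. In that event I would move to Tep4-Gal4, which acts in progenitors as well as lamellocytes. Your staining shows that the crosslinker is already depleted in the right cells, so there is no reason to rebuild the crosses. The frl control also shows that your preparation can reveal a defect.

1. Code the slides, and confirm that lamellocyte identity and abundance are comparable across genotypes.
2. Trace single lamellocytes to obtain area and circularity, using 4π × area / perimeter².
3. Tally dorsal ruffles, which an outline measurement can miss.
4. Compare each hairpin with luciferase, treating independent bleeds as replicates, and give confidence intervals for the differences.

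If those intervals are narrow and near zero, report that depletion to below antibody detection caused no appreciable shape change under your conditions. Any statement about defense against wasps would require its own encapsulation assay.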